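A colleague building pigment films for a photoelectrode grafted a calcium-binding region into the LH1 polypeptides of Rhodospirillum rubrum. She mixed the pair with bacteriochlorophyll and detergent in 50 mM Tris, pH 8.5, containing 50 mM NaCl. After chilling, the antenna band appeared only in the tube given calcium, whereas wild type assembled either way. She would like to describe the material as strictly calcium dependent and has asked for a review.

Calling it strictly dependent could mistake a boost for a requirement. Her buffer's ionic strength (½Σcz², from molarities and charges) is about 0.065 M, which can erase weak calcium-free assembly. Wild type can tolerate salt, so its success clears nothing. She should omit the NaCl, staying near 0.02 M or below, and compare no addition, 5 mM CaCl₂, and 15 mM NaCl as a matched control. Phosphate would raise ionic strength and precipitate calcium. Any calcium-free LH1 rules out strict dependence. Evidence for this salt effect is narrow, so she should also add salt back gradually.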